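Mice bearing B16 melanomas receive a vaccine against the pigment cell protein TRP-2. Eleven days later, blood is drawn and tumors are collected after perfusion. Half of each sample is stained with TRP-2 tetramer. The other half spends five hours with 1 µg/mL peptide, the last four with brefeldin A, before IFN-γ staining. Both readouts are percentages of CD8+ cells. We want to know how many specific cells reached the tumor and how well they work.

Let N be the true frequency of specific cells. A share d has enough receptor density and affinity to retain tetramer, so the background-subtracted reading is T = Nd. A share f makes detectable IFN-γ, giving G = Nf.

The obvious functional fraction is therefore G/T = f/d, which equals f only if tetramer finds every cell. In freshly primed, self-reactive tumor infiltrates, d can fall below f, probably because hours of plentiful peptide trigger cells that cannot bind tetramer stably. An impaired population can then appear more than 100% functional.

Three steps follow.

1. Plot T and G side by side, including CD3-low and CD8-low cells. Neither establishes N.
2. Calculate relative detection, T/G = d/f. Values below one in tumor but near one in blood suggest local tetramer undercounting.
3. Measure function without d. Compare IFN-γ intensity, TNF-α and CD107a among responders across tissues, adding spleen. Titrate peptide tenfold and divide by each sample's top-dose response, confirming a plateau. Lower intermediate responses indicate reduced avidity.

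The evidence is narrow and supplies no correction factor, so estimate the gap in your own mice.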